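An early difference can be gone by a late measurement, because the system keeps changing in between.

Silenced yeast DNA, for example, strongly resists a newly induced polymerase, but leaks under continuous exposure. The abundant enzyme possibly takes advantage of fleeting openings over successive generations, so long induction makes the barrier look weak.

Similarly, low antibiotic doses alter the bacteria in fish-tank water, yet the water can resemble untreated tanks soon after dosing stops, possibly through water exchange. The community on fish skin can remain disturbed for longer.

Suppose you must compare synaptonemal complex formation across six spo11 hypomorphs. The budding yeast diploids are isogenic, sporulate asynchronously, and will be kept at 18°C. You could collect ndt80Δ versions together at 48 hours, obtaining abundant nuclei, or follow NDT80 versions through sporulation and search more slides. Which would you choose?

The first option inserts a long, unobserved interval.

| Case | Early difference | Interval | Late impression |
|---|---|---|---|
| Silencing | Blocked transcription | Continuous induction | Little protection |
| Tanks | Altered bacteria | Washout | No disturbance |
| Meiosis | Poor synapsis | Prophase arrest | Mild defect |

The cases share a pattern rather than a mechanism. In meiosis, residual Spo11 probably continues making breaks. What analogy cannot tell you is that the rescue depends on the allele: some severe mutants acquire complex in nearly all nuclei, and others barely change. Equal arrest therefore does not cancel the bias, and can rearrange the ranking.

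Choose the NDT80 strains, and:

- Locate each strain's peak of Red1-positive nuclei and synapsis, expecting roughly 30 hours in a slow background.
- Use Red1 to select at least 100 prophase nuclei per sample.
- Report the fraction with at least two Zip1 lines, since one may be an aggregate.
- Check the order at adjacent time points.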